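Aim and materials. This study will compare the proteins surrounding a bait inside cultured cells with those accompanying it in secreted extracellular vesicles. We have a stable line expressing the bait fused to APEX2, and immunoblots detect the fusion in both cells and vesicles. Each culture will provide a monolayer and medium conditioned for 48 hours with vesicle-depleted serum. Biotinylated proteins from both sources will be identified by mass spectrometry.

These data arise when APEX2 uses peroxide to turn biotin-phenol into radicals that tag nearby proteins. A reaction run in the dish can tag cells while leaving fusion-bearing vesicles blank, and later concentration does not recover a signal. We will therefore pellet the vesicles before labelling and treat the cells separately.

Medium will be removed before any reagent is added, cleared at 300 × g for 10 minutes and 2,000 × g for 20 minutes, concentrated tenfold by ultrafiltration, and precipitated with polymer. The intact, undisturbed pellet will receive 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute. Washes with 10 mM ascorbate, 5 mM Trolox and 10 mM azide will precede lysis in RIPA with quenchers.

Because support for this order is qualitative and limited to one fusion, samples will proceed to streptavidin capture only if their blot smear clearly exceeds that of a no-peroxide pellet. Proteins enriched over an unlabelled pellet's pulldown will be reported as candidates for co-packaging.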